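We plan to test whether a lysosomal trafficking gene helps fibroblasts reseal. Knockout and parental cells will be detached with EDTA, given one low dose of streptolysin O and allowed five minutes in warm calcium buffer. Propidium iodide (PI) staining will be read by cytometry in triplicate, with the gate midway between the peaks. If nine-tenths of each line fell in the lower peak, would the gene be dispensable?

The test recognises an abnormality only when it is large. Whatever is subtly wrong then inherits the label "normal" without further examination. Fly geneticists meet this when a line gives a normal-sized PCR band yet lacks the protein, possibly through a small, distant lesion, and a real mutant is thrown away.

Membership of the lower peak offers the same false reassurance. A fibroblast that is still slightly permeable takes up too little PI to leave it, so repair is overestimated and a contributing gene could be dismissed. Separately, a light wound and a long wait may give slow cells time to finish.

The result would not establish that the gene is dispensable. Not every laboratory finds hidden defects, so test for one directly. Use 50–300 ng/ml toxin, allow one to two minutes at 37 °C, and add PI only after chilling. Set a fixed gate at the upper edge of each line's no-toxin peak, and verify equal wounding without calcium. Then superimpose the histograms at each dose, looking for intermediate cells or a knockout dim peak displaced to the right.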